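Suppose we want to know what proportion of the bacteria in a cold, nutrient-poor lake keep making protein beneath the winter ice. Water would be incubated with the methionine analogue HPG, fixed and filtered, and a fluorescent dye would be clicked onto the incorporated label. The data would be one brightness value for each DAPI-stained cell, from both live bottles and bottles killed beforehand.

The customary procedure clicks standard azide onto agarose-embedded filters and calls every dark cell inactive, which confuses weak detection with inactivity.

A cell's reading is roughly background plus incorporated HPG multiplied by detection efficiency. Killed cells set the threshold. A live cell therefore counts only if:

HPG × efficiency > threshold − background.

Slow cells contain little HPG, so we must raise efficiency and reduce the background that probably hides them.

Efficiency comes first. In Southern Ocean prokaryotes, picolyl azide with copper protectant detects about twice as many active cells as standard azide. Adopt the complete kit for the lake, using 300 µl per wedge with 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant (2 mM copper), for 30 minutes in darkness at room temperature.

Background comes next. In aged seawater, prior embedding doubles it, while transfer to glass reduces it to about a third. Hence click without agarose, dry the wedge face down on a 3% gelatine-coated slide, and peel it off, counting before and after to check recovery.

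Finally, image everything at one exposure and report the fraction above a threshold that under 2% of killed cells exceed.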